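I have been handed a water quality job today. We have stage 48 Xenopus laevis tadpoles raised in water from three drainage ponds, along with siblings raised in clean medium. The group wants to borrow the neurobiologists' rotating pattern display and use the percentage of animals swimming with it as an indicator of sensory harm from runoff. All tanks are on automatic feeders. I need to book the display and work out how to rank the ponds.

What does a tadpole have to do to count as a follower? It has to swim, and then it has to go the right way. Satiated tadpoles often don't swim, so if I take them straight from the feeders, the tank with the most food could look like the most harmful pond. Discarding the still animals would leave me too few to rank anything.

I will therefore stop all feeding 24 hours before my booking. Switching off the feeders won't be enough, because these animals filter suspended food and pond water may carry algae. Every group, including the controls, goes into clean medium then and gets nothing until scoring ends. The neurobiologists keep food in their avoidance arenas, but that is for learning, and I shouldn't copy it.

I'll score after 15 minutes in each rotation direction, average the two fractions, and log motionless animals separately, since runoff might also affect swimming. The fast length is only a working rule, so I'll check first that spare exposed animals stay healthy and mostly swim. If we later add native frogs, I can't assume it suits them.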